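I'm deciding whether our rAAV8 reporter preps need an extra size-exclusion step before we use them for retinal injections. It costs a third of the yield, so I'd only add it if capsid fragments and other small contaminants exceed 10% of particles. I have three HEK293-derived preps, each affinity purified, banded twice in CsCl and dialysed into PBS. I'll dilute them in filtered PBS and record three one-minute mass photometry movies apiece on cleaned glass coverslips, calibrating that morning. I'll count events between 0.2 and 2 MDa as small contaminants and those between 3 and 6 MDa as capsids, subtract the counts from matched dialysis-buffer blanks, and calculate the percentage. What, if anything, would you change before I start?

Affinity purification and two CsCl bands should remove most free protein, so I expect few small contaminants, although capsids could break during dialysis. Empty and full AAV8 particles, at roughly 3.7 and up to 5.2 MDa, both fit the capsid window. Same-day calibration is adequate for bins this wide.

A very dilute sample would be dominated by blank counts, while a crowded one would give overlapping landings. Ordinary dilution to well-separated events handles both. Very short movies favor small, fast-diffusing species, and long ones deplete them, so one minute gives an approximate percentage. That matters mainly for a result close to 10%.

The lower mass boundary is more consequential. At 1 MDa it would miss real fragments, and near the instrument's floor it would count mostly noise. In buffer, 0.2 MDa should be comfortably above that floor. With capsids present, however, the floor may rise. Each capsid gives about twenty times the signal of the smallest counted particle, so one that wobbles or slides on bare glass can leave residual signals that are fitted as small landings. A single loosely attached capsid could do this repeatedly.

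The dialysis blank contains no capsids and cannot subtract those events. Dilution would not reliably expose them either, because both real fragments and false events would fall with capsid concentration. All three preps could therefore agree on a figure above 10% while being clean, costing a third of the yield for nothing. Holding the capsids still addresses the cause, and a positively charged surface should bind them more firmly.

I would switch to poly-L-lysine-coated coverslips for both samples and blanks, keeping the rest of the design. As one check, I would pass a small aliquot through size exclusion and measure its capsid peak promptly at a matched landing rate, giving a background that includes capsids. I would add the production step only if small events exceed 10% after that background is removed. I am fairly sure buffer subtraction alone is insufficient, though the size of the artifact in these preps remains unknown.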